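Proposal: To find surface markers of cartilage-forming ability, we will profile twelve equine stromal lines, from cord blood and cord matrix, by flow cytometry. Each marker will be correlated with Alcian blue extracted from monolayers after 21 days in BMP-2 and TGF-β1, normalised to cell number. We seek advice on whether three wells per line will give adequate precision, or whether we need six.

Review: Replication depends on the outcome, and yours assumes that everything detected is in the useful form. An assay that also detects an idle form overstates the useful one, however often it is repeated. Chemists meet this when citric acid etches magnetic nanoparticles: dissolved iron still registers as iron, though it barely heats in an alternating field.

Here the useful form is deposited matrix, and the idle one is stainable material within cells. Poor cartilage formers can match good ones in blueness through intracellular stain, and dividing by cell number doesn't separate the two. You would overrate those lines and could discard a marker that correctly distinguishes them.

Please score where the blue lies first. Before any extraction, image coded wells in brightfield and phase contrast, and classify fields as unstained, intracellular, extracellular or mixed. Call a line positive only if extracellular staining reproducibly exceeds its uninduced control. Use a three-well pilot of that readout to set replication, and verify the classifications in 3D before naming any marker.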